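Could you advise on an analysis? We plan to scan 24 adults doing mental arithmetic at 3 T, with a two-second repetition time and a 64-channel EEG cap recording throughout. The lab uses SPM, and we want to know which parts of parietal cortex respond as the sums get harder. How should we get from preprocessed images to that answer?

Start with the step where software decides what counts as brain, because it applies a fixed cutoff before testing anything. A cutoff suited to typical cases throws out real ones that happen to look unusual. Fly geneticists meet this when they screen for mutants by DNA fragment size: a line can look normal yet lack detectable protein, possibly through a tiny distant lesion, and be discarded.

Your unusual case is dim cortex. SPM by default keeps voxels above 80% of the global mean in every volume, and the group analysis keeps only those retained in everyone. You could therefore underestimate the arithmetic network.

EEG equipment, probably the cables, can darken images enough for real cortex to go untested. Before reading any map, overlay every first-level mask and the group mask on the anatomy, and inspect each mean functional image. If excluded cortex retains signal, take each person's normalised, smoothed mean, M, and average these to get G. Multiply that person's smoothed volumes by G/M, guarding against near-zero denominators. Then refit both levels and confirm that parietal cortex is covered.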